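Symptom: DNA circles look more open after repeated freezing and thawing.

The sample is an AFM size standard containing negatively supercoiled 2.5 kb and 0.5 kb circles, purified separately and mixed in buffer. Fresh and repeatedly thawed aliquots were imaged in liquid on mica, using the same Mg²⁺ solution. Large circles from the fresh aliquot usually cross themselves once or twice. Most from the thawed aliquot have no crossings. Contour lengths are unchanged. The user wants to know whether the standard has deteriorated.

Likely cause: The thawed DNA has been nicked and has relaxed.

Openness can mislead when small rings are joined in a right-handed catenane. In that case, Mg²⁺ deposition removes most plectonemes, and the link induces a positive loop that forms more easily after nicking, so damaged molecules can look more clustered. These circles were purified separately and simply mixed. Nothing links them, so the ordinary reading holds, and nicked circles should be the most open.

Action:

1. Separate the two sizes by contour length, accepting values within about 7% of those expected.
2. Count self-crossings on isolated large circles, and compare the distributions between aliquots.
3. Deposit a deliberately nicked portion in the same buffer. The thawed aliquot should resemble it.
4. Confirm on an agarose gel, and replace the stock if the open-circular band has grown substantially.

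The low crossing count in the fresh aliquot is normal, since adsorption with Mg²⁺ costs unlinked circles much of their writhe too. For stronger contrast, deposit both aliquots with Ni²⁺, which retains more.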